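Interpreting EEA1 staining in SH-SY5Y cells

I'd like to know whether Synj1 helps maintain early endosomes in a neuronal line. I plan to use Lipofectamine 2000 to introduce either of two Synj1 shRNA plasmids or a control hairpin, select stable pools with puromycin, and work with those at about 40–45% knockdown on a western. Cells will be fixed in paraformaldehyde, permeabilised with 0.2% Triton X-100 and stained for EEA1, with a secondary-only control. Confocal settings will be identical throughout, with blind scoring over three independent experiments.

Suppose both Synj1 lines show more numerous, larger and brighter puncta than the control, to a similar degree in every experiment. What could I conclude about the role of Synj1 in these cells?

A hairpin can silence unintended genes, but those effects depend largely on its sequence. Two different hairpins are unlikely to hit other targets that produce the same endosomal change to the same degree, and the control hairpin shares the transfection, selection and shRNA expression. Off-target silencing is therefore a poor explanation here. Identical imaging, blind scoring and agreement across three experiments support a real difference.

You could conclude that Synj1 is needed to keep early endosomes normal in number and size in SH-SY5Y cells. Losing only 40–45% of the protein is enough to expand the EEA1-positive compartment, giving more numerous, larger endosomes with more EEA1 signal.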